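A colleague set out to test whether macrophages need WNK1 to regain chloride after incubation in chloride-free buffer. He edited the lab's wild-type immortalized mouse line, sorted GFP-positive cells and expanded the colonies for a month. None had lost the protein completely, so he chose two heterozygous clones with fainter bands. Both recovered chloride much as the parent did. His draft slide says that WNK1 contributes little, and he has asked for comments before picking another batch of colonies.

The slide would dismiss WNK1 on the basis of cells that still have it. One allele is enough to restrain NLRP3 and may well support normal transport, so these clones cannot tell us what complete loss does.

The missing nulls are the more useful clue. Without WNK1, macrophages lose more chloride and potassium, which encourages inflammasome activation. His true knockouts probably died by pyroptosis during that month, and another batch from the same flask would face the same selection.

I recommend changing the starting cells before anything else. Chloride transport can be studied without the inflammasome, so he should obtain a line deficient in caspase-1, ASC or NLRP3. Alternatively, he can disable one of those genes in his own line and establish that LPS followed by nigericin yields no secreted IL-1β.

He should then deliver exon 1 guides with lentiviral Cas9-GFP, sort, and raise 30–40 single clones. A reasonable planning figure is one null for every five clones. The formula 1 − (1 − p)^n gives the likelihood of recovering at least one from n clones at frequency p, and his first results should replace the assumed p. Each candidate needs sequencing and an immunoblot, using a gradient gel and a cold overnight transfer to suit the protein's size. The chloride assay should compare nulls with control clones of the new parent, with LDH release monitored for membrane damage.

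If he wants inflammasome readouts too, he should expand immortalized floxed Wnk1 CreERT2 macrophages, delete with 48 hours of 4-hydroxytamoxifen titrated by immunoblot, and test them promptly against treated controls.

This diagnosis is plausible but unproven, as death during cloning has been inferred rather than seen, and lines can differ in how well they edit. Measuring early cutting in both parents would help him separate those explanations. Meanwhile, the slide should say only that no null was obtained.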